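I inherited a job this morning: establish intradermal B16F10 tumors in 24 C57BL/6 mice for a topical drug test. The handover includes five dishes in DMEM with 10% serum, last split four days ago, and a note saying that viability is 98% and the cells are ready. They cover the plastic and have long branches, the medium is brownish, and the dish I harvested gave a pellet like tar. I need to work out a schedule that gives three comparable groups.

My instinct is to trust a melanoma that makes this much pigment. But full dishes, branches, dark medium, and a black pellet all point to overgrowth. Such cells have probably shifted toward slower growth, and I should expect undersized or absent tumors. The 98% cannot reassure me, because slow cells exclude dye too.

Could splitting rescue them? Possibly, since the change has not been shown to be permanent, but I will not stake 24 mice on that. I will thaw a replacement today.

I need time for three to five passages, with the first at 50–60% confluence and none reaching 80%, around 6 × 10^6 cells per 10 cm dish. That means daily checks and spare dishes. I want gray or white at every spin, and black sends me back to the freezer.

The mice must still be seven to nine weeks old when I inject 2 × 10^5 live cells, at 95% viability or better. I am deciding now to drop tumors under 2 mm on day 4, before randomizing.

The evidence for color is limited to one laboratory, so I will file pellet photographs with my caliper readings and see whether it holds here.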